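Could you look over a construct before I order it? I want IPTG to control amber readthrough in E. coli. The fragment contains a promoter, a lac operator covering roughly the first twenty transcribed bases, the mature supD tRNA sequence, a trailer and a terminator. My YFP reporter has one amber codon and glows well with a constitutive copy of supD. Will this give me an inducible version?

It may give you no readthrough at all. The lac operator will be transcribed onto the tRNA's 5′ end, and such an extension can inactivate a suppressor even though the cell has RNase P to trim natural leaders.

Order the parts in this arrangement instead: promoter, operator, hammerhead ribozyme, mature supD, processable 3′ trailer and terminator. Leave the operator in its present position to preserve repression. The hammerhead must cut immediately before the first tRNA nucleotide, so allow no restriction site or spacer there, and make its 5′ arm complementary to the first several bases of supD. The transcript will then shed the operator by itself.

Measure YFP per optical density for the original and revised designs, each with and without IPTG. Keep constitutive supD as the positive control, and add a catalytically dead hammerhead to learn whether any gain depends on cutting.

The evidence comes from a different promoter and tRNA, so these measurements will have to settle your case. Borrowing a natural tRNA leader might also work, but that option has not been tested.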